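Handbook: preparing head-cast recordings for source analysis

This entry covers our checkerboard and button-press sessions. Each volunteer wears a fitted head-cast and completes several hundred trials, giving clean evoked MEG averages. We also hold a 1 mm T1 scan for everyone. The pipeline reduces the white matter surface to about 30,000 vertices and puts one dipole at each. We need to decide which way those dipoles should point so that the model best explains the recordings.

Point each dipole from its white vertex to the matching pial vertex. These link vectors differ from white-surface normals by about 25°. Restoring full-resolution normals or averaging them over patches turns dipoles by only about 10°, less than the roughly 15° MEG can resolve, so expect no better fit from either.

1. Reconstruct white and pial surfaces with one-to-one vertex correspondence. You need both because cortical columns need not cross either boundary at right angles.
2. Decimate one surface by removing vertices, retain the same vertices in the other, and copy the triangulation. Take particular care here, since separate decimation destroys the pairing.
3. Keep sources at the white positions w and orient them along (p − w)/‖p − w‖, where p is the pial partner. Recompute the lead fields, which depend on orientation.
4. With signs consistent, calculate atan2(‖a × b‖, a · b) between candidate orientations a and b at every vertex. A mean below about 15° warns that inversion is unlikely to separate them.
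5. Simulate patches at your signal-to-noise ratio (SNR), then invert with orientations rotated in roughly 7° steps. The angle where free energy drops 3 below the true model is your own threshold. It depends more on SNR than on co-registration error, and with very noisy data the choice hardly matters.
6. Invert the same recordings under each candidate and subtract the decimated-normal model's free energy. Count volunteers above 3 and below −3 separately, so that gains cannot hide losses.
7. Compare orientation methods and source surfaces across volunteers by random-effects family inference. Inspect the peaks too, because they can move by around a centimeter.

Support for this procedure is limited and concerns fit with an empirical Bayesian beamformer, rather than true column direction. Coarser meshes and induced activity are untested, so always run the comparison.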